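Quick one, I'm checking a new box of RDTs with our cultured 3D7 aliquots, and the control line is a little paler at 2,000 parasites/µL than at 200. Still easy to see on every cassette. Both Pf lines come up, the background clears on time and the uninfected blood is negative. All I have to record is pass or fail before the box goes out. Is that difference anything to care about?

No, record it as a pass. The control line only has to be visible, and its strength isn't an acceptance criterion. At 2,000 parasites/µL, more of the coloured conjugate is caught at the test lines, which can leave a little less for the control. With both Pf lines showing, a clear background and a clean negative, the box can go out.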